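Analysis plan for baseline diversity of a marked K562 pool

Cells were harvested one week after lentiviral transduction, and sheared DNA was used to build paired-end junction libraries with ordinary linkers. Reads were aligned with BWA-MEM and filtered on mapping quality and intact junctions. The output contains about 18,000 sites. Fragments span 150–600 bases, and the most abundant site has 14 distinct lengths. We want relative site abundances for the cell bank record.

We will estimate abundance from shear lengths in the standard way. For each site, we will count distinct lengths, apply the usual maximum-likelihood correction, and divide by the sum over all sites.

Length counting becomes misleading when a clone contributes so many molecules that they repeatedly break at the same positions. Its count then levels off, and molecular tags or raw reads give a better estimate. Our largest site occupies only 14 of roughly 450 possible lengths. Coincident breaks will be rare at that level, and the correction is adequate for them. There is no reason to rebuild the libraries with tags or to switch to read counts, which would bring in PCR bias.

The existing alignments will also stand. Whole clones can be lost when a strict whole-read identity cutoff meets a flank that differs from the reference, but our filters include no such cutoff.

The bank record will list the number of sites, their fractions and the pipeline settings, noting that sites supported by only a few fragments have imprecise estimates.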